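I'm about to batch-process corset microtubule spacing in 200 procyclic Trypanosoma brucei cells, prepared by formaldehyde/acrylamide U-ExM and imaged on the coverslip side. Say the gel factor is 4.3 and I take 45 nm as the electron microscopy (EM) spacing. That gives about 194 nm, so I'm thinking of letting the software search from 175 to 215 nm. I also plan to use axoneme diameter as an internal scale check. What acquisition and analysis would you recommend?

Leave the window unset for now, because the one you propose is likely to exclude the real period. In this preparation, lateral corset spacing near the coverslip is roughly a quarter wider than the EM value times the gel factor. With your numbers, that points to somewhere around 240 nm. The axoneme will not warn you, since its diameter follows the gel, as does cell length.

Here is how I would proceed.

1. Measure the expansion factor of the gel you actually image.
2. Start your confocal stacks at 50–100 nm per pixel, stepping 100 nm in z.
3. Crop about ten corset patches that lie parallel to the image plane and average-project each one.
4. Fourier-transform them and look through the full spectra for the strongest band of periodic signal. This step matters most. Let the images decide, and do not substitute a tight search around 240 nm.
5. Convert frequency to period by taking the reciprocal. If the band sat at 4.1 cycles per micrometre, the spacing would be about 244 nm.
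6. Inverse-transform the selected band, then do the same with its complement. You have the right peak when the band recreates most of the microtubule pattern and the complement does not.
7. Place the software's window around that band.

The likely reason for the excess is that structures of different composition expand by different amounts, although the EM figure could be low or the corset could spread as cells flatten on glass. The steps above give the correct expanded spacing under all three explanations. Native spacing is a separate matter that needs an independent reference for the corset, so do not divide by 4.3 or by a factor taken from the axoneme.

Run the 200 cells with the window from step 7, and report their spacing in expanded nanometres with the gel factor of 4.3 alongside.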